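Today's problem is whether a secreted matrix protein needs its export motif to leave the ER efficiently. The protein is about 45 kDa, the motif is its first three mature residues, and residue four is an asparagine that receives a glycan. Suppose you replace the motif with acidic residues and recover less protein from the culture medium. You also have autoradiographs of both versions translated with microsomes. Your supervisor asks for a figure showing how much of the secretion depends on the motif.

That figure requires you to know how many things you changed. You left the sequon intact, and you might even expect that removing the receptor would expose it. But wild type can be glycosylated although its receptor can bind right beside the site during translation. Meanwhile, acidic residues in that gap can prevent glycosylation with cleavage proceeding normally. Your secretion defect might then reflect the motif, the sugar or both.

So build three more constructs. Change the acceptor asparagine to glutamine to get a glycan-free standard. Put that change into your acidic mutant to get a double mutant. Then combine it with a cleavage-blocking mutation to get an uncleaved standard.

Translate all five with microsomes, compare samples with and without proteinase K, and read the protected bands. Why? Untranslocated precursor travels with membranes, even into immunoprecipitates. At 0.11 kDa per residue, a 22-residue signal peptide adds about 2.4 kDa, easily mistaken for a glycan of 2–3 kDa. Run the samples side by side until the 17 or 26 kDa marker has left the gel.

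Now comes the comparison that matters most. If the mutant lines up with the glycan-free standard and the double mutant, below wild type, it is cleaved but unglycosylated. If it runs above the double mutant, it has a glycan. If those two standards disagree, consult the uncleaved one to separate failed cleavage from a charge effect. Then add Endo H. Wild type should drop, and an unglycosylated mutant should stay put.

The evidence for this loss is narrow and comes from in vitro work. Labs differ, and some acidic mutants keep their glycan, so repeat the controls in your cells.

If the glycan is lost, confirm that the glycan-free standard still binds the receptor and is secreted. Then plot its secretion against the double mutant's. That pair differs only in the motif.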